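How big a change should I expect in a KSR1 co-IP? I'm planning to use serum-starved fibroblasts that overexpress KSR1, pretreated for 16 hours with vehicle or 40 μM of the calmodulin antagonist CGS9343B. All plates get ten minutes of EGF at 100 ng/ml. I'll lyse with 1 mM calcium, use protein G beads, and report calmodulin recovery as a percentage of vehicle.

Best answer: Look at your denominator. It comes from activated cells, and activation sometimes consists of a regulator letting go of its partner. When that is so, the reference sample is depleted, and anything that prevents the letting go scores above it.

Your proteins behave this way. Calmodulin is essentially gone from KSR1 after a minute of EGF and is still gone at ten. CGS9343B holds binding near its resting level, although it does nothing to binding in unstimulated cells. Expect well over 100%, and an erratic figure, because you'll be dividing by nearly zero. It would be easy to blame swapped tubes or announce a huge gain in affinity.

Use resting vehicle as your reference instead. Verify the loss with a drug-free EGF course of 0, 1, 5 and 10 minutes, then include unstimulated plates for both treatments in at least three independent runs. Rebinding during the IP doesn't erase the difference. Calculate R as calmodulin over precipitated KSR1, with resting vehicle at 1, and report R(stimulated) − R(resting). Vehicle should give roughly −1, meaning full release, and the antagonist roughly 0, meaning that release was blocked.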